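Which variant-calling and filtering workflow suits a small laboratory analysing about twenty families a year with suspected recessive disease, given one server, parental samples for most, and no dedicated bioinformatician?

I would run nf-core/sarek with GATK HaplotypeCaller, then Exomiser, since both are maintained and need little scripting.

1. Use GRCh38, pad targets by 100 bases and joint-call relatives. About 16 cores and 64 GB RAM suffice for exomes.
2. Check sex and relationships with Somalier.
3. Start with genotype quality of at least 20, depth of 10 and gnomAD frequency below 1%, exempting known pathogenic alleles.
4. Give Exomiser pedigrees and HPO terms, including recessive, X-linked and de novo models. Without parents, treat pairs as unphased.
5. Run ExomeDepth against unrelated samples from the same batch, and inspect candidates in IGV.

If affected siblings remain unsolved, rerun them without parents, then phase shared pairs from the parents' reads. A missed parental call, especially beside a repeat, can hide a compound heterozygote.

Validate with a solved family, freeze versions and reanalyse unsolved cases annually. If nobody can maintain Linux, outsource calling and use a hosted platform such as Franklin.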